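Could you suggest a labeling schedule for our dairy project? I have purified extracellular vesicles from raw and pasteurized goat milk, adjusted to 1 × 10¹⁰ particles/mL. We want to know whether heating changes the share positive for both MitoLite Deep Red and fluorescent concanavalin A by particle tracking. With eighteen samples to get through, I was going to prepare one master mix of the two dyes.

Put MitoLite on the vesicles first, and hold back the concanavalin A (ConA). Although their targets differ, applying them together can erase nearly all MitoLite detection. Your master mix could make both milks appear to lack double positives.

Use working solutions titrated to avoid saturation and give clean dye-only blanks. Combine 10 µL of vesicles with 1 µL of MitoLite and leave them in the dark at room temperature, trying one hour initially. Without washing, add 1 µL of ConA. At about two hours overall, bring to 1 mL with PBS and measure.

This schedule has limited support, so pilot it on each milk type beside unstained, single-dye and mixed-dye aliquots with matched volumes, concentrations and exposures. For each color, divide fluorescent concentration by scatter concentration, then divide the dual-stain fraction by the single-stain fraction. A ratio near one means detection is preserved. If it falls further than replicate variation explains, delay ConA longer or use less. Then compare the milks, expressing double positives against each channel separately.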